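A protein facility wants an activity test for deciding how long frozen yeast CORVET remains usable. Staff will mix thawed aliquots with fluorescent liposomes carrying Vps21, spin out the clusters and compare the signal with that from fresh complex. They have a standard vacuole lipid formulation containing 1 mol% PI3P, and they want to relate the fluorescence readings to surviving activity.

Clusters sediment, so the tethered fraction equals 1 − (final supernatant fluorescence / initial fluorescence). Clustering requires both active CORVET and suitable lipids. Low values therefore indicate damage only on membranes that fresh complex can tether.

That takes roughly 10 mol% PI3P, tenfold the facility's amount, within the full dilinoleoyl vacuole mimic, since PC/PE alone fails even then. The components other than PC and PI3P total 52.4 mol%, so PC = 47.6 − PI3P, giving 37.6 mol%. Because the requirement is only loosely established, verify it by titrating PI3P with fresh complex.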